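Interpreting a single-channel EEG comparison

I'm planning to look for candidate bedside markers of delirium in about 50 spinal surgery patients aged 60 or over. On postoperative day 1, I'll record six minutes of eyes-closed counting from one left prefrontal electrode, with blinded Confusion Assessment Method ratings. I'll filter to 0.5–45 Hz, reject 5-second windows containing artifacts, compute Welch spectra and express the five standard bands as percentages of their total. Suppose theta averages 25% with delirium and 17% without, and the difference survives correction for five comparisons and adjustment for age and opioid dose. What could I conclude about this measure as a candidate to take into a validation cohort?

I start with what the electrode senses, which is cortical activity mixed with eye movements and forehead muscle activity. The reported number is theta's share of all that, so it can rise when something else falls. With theta power fixed, going from 17% to 25% would require the other bands together to drop by roughly 40%. That is possible if faster rhythms weaken, although the extra delta usual in delirium would push the other way. I therefore could not claim that absolute theta increased. But loss of fast activity is itself part of EEG slowing, and a ratio can be a useful marker whichever component moves.

What would I see if there were no cerebral difference at all? Restless patients might produce more eye and muscle signal, but eye movements contribute mostly delta, and muscle mostly beta and gamma. Both would tend to enlarge the denominator and lower relative theta. To create this result, the patients without delirium would need substantially more contamination after artifact rejection, which seems unlikely.

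Drowsiness is a more credible source of theta. However, counting helps maintain wakefulness, opioid adjustment addresses one major cause, and altered arousal is partly a feature of delirium itself. I would treat it as a question about specificity for the next study. A shift towards theta is also what the established physiology of delirium predicts.

I would conclude that relative prefrontal theta is a reasonable candidate to take into validation, being about eight percentage points higher in patients with delirium on day 1, after adjustment for age and opioid dose. I would fix the processing and a proposed threshold beforehand, then measure sensitivity and specificity in the new cohort, including drowsy patients without delirium. The group means support a concurrent association, while accuracy in individual patients is what validation must establish.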